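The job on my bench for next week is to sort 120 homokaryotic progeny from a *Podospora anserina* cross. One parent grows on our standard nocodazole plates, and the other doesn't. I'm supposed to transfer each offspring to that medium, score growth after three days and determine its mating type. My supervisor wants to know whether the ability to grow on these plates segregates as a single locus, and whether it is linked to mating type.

Nocodazole and *Podospora* together make me pause over the concentration. It matters when someone images hyphae on inverted agar blocks and reasons that the treated cells have no microtubules. There, bundles are still seen at 175 µM, whereas 350 µM soon leaves hardly any. That impression comes from images that weren't scored numerically, and different labs find different things, so for such work I would check the dose against a tubulin reporter.

Here, though, the trait is growth on a plate that already distinguishes the parents. I'm only following its inheritance. The segregation ratio means the same thing whether the sensitive hyphae lose all their bundles or just some, so the usual procedure is right.

1. I'll pour one batch of the standard nocodazole medium, plus plates with the same amount of DMSO alone.
2. I'll inoculate each offspring onto both media with similar small plugs from fresh growth, and include both parents in every set.
3. After three days, I'll confirm that the parents behave as expected and score the progeny against them. Any offspring that fails on DMSO alone gets retested, as does any with ambiguous growth.
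4. I'll determine mating types by pairing each offspring with both tester strains, without looking at its growth score.
5. I'll compare the numbers of growers and nongrowers with the 1:1 ratio expected for one locus in haploid progeny, using a chi-square test. With 120 offspring, that expectation is 60 of each.
6. I'll classify the offspring as parental or recombinant for growth and mating type. The recombination fraction is the number of recombinants divided by the total scored, and a value significantly below one half indicates linkage.

None of these steps calls for fluorescence imaging or extra drug. I'll keep our standard plates and report the segregation ratio and recombination fraction.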